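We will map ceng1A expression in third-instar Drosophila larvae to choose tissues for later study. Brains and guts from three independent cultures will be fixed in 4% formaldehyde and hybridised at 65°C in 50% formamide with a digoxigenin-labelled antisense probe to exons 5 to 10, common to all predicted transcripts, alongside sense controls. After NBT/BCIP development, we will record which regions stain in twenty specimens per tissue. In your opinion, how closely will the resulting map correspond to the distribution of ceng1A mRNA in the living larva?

The transcript first has to survive dissection. Gut is rich in nucleases, and a long wait could degrade its RNA, but prompt transfer to 4% formaldehyde normally preserves messages in the cells that made them. A few minutes of handling is unlikely to rearrange a regional pattern. Anything discarded at this stage is lost from the map, so fat body, muscle and other tissues remain untested.

The fixed RNA must then be reached by probe and antibody. Exons 5 to 10 cover all predicted transcripts, so no known isoform should be missed, and 65°C in 50% formamide provides normal stringency for a long RNA probe. Access is less uniform, since the brain's sheath and depth can weaken interior staining. With ordinary permeabilisation, however, both organs are routinely workable as whole mounts. Poor access is more likely to hide weak expression than to erase a strong domain, although the sense control cannot reveal such losses.

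Finally, bound probe becomes a precipitate through alkaline phosphatase. Larval gut has its own phosphatase and can trap reagents in its lumen, either of which could imitate expression. Hot formamide largely inactivates the endogenous enzyme, and remaining background should also appear in sense specimens developed for the same time. The precipitate stays close to where it forms, well within the scale of a brain region or gut segment, but its intensity depends on development time and eventually saturates.

The map should therefore correspond well, qualitatively, to the regional distribution of ceng1A mRNA in third-instar brain and gut. Reproducible staining seen only with the antisense probe is a sound basis for choosing regions for later study. Unstained regions should be recorded as below detection, intensity should not be read as transcript abundance, and no conclusion follows for organs that were not examined.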